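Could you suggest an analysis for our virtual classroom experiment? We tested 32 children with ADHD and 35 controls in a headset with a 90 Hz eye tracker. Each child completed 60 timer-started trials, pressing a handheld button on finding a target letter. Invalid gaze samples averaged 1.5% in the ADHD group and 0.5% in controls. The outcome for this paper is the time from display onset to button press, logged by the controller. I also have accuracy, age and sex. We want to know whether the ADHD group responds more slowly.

An ordinary group comparison will serve you well.

Unequal gaze loss becomes a concern when the outcome is calculated from the gaze trace. At 90 Hz, a short gap can remove much of a saccade, so the less well tracked children can appear to make briefer, smaller movements. For such outcomes, even percentages as low as yours would call for a model with percent invalid samples as a continuous covariate, including when ADHD itself causes the loss.

Your response times come from the controller, and a timer starts the trials. A missing gaze sample changes neither end of the interval, so you can leave tracking loss out of this model.

1. Apply the same trial rules to both groups. Remove anticipatory presses using a threshold chosen before comparing groups, and count errors and missed responses separately.
2. Calculate each child's mean response time on correct trials. This gives one row per child and avoids treating 60 trials as 60 independent participants.
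3. Plot those means by group and against age. Check any surprising values against the controller log.
4. Fit `mean_response_time ~ group + age + sex`. With a single row for each child, you need no participant random intercept.
5. Inspect the residuals. If they are strongly skewed to the right, refit with the logarithm of response time and express the group effect as a ratio.
6. Summarize accuracy and missed responses by group, since children may trade speed for correctness.
7. Report the group difference with its 95% confidence interval, together with the numbers of children and trials analyzed.

You can read the result as an estimate of how much the groups differ in manual response time on this task, allowing for age and sex.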